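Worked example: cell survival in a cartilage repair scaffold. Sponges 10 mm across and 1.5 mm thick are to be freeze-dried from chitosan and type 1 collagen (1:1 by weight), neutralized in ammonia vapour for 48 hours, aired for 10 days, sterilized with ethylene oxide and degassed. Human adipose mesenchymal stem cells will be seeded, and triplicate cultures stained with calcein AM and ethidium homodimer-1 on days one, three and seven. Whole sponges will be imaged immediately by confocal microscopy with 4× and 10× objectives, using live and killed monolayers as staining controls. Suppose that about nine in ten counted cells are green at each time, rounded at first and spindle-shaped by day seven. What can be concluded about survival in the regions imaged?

A newly seeded cell lands on a pore wall, remains rounded while attaching, and then spreads. Residual ammonia or ethylene oxide could injure it during those first hours, but the sponge has been aired and degassed. Substantial toxicity would leave many red or persistently rounded cells, contrary to the result.

During staining, a living cell converts calcein AM to a bright, trapped product and excludes ethidium. Immediate imaging leaves little time for that state to change. The surrounding collagen can autofluoresce, and chitosan can add background, but to inflate viability these would have to resemble bright green cells. Collagen fluorescence is ordinarily much weaker than calcein and follows continuous pore walls. It would not change from round bodies into spindles over a week. Red background could obscure an occasional nucleus, but compact, bright nuclei are generally distinguishable from walls. A stained cell-free sponge would document this background, though it is unlikely to alter the reading.

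A cell that dies and detaches may be lost at a medium change and never counted. The percentage therefore describes cells present at imaging, rather than the fraction of the original inoculum surviving, which does not undermine the assessment of those remaining.

About 90% of the cells in the imaged regions were viable on each of days one, three and seven, and their change in shape indicates attachment and spreading. The scaffold supports survival for a week in those regions.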